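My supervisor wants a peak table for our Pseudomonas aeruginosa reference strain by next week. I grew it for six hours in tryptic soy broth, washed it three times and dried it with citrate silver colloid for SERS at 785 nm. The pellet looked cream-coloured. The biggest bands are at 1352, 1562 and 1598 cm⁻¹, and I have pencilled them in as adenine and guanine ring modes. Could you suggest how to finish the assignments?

Test pyocyanin before keeping those labels. Drying seems to release the contents of washed cells, so a cream pellet can still give a pigment spectrum. Late exponential cells may show it strongly even when cells from green, day-old broth do not.

Run pyocyanin, adenine, guanine and uracil on your colloid and compare entire patterns. If nucleobases dominate, expect prominent bands near 663, 735 or 799 cm⁻¹.

Then start cultures at OD 0.15 and harvest at about 3, 6 and 24 hours. Set each to OD 0.3 and plate to confirm, because density can alter the pattern. Wash 1 mL three times, add 80 µL of colloid to the pellet, dry 10 µL drops on foil for 90 to 180 minutes and average around the ring. Do triplicates on three days.

Include colloid, sterile broth, filtered final wash and supernatant from undried cells in colloid. If only dried cells give the bands, release is more likely than carry-over.

State the harvest time in your table. Evidence for this timing is limited, and strains differ.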